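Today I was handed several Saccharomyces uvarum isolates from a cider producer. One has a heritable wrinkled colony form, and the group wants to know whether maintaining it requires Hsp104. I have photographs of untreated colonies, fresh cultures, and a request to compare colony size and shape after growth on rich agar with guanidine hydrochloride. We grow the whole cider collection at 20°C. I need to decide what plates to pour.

Ordinarily I would borrow the 3 mM dose from S. cerevisiae, but its reputation for safety comes from work at 30°C. Around 22°C it can suppress even wild-type colonies. That evidence covers only a few laboratory strains and is qualitative, so I must check my species directly. Stunted colonies might also look smooth simply because they are small.

I'll pour 0, 0.5, 1, 2 and 3 mM plates and spot dilution series of wrinkled and smooth isolates at 20°C. Thick streaks could hide trouble. Laboratory wild type at 30°C will test the batch. I'll photograph on matching days, hold the plates for latecomers, and divide dilution-corrected counts on drug by those off it.

My working concentration will be the highest that still gives separate colonies consistently. I'll see whether it cures an S. cerevisiae prion reporter at 20°C, although that only indirectly supports inhibition in S. uvarum. After passage, I'll score shape on drug-free agar beside untreated lines.

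Before blaming Hsp104 for either poor growth or lost wrinkles, I want a deletion to produce the same change without guanidine.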